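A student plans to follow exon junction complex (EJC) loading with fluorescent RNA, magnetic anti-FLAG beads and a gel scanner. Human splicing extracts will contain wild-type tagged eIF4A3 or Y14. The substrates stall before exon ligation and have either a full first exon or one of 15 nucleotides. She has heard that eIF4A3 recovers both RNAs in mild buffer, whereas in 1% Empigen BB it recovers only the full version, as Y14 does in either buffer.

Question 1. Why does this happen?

Answer 1. Mild buffer preserves two kinds of association. One is the deposited EJC, 20–24 nucleotides upstream of the junction, where MAGOH–Y14 locks ATP-bound eIF4A3 onto RNA. The other is a looser association of eIF4A3 with stalled RNA that needs no deposition site, and so appears even with a 15-nucleotide exon. Empigen removes the loose signal, while the deposited core survives.

The likeliest source of the loose signal is eIF4A3 held by spliceosomal proteins, with weak contact between eIF4A3 and the RNA itself as the runner-up. The lock is also the leading explanation for why the core withstands detergent.

Question 2. Y14 reaches RNA through eIF4A3. Can it really recover RNA in Empigen without crosslinking?

Answer 2. Yes. Both baits recover spliced mRNA and stalled RNA bearing the site under these conditions, and UV makes little difference. They must be present during splicing, however. Neither recovers spliced mRNA when added afterwards on ice.

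Question 3. How should she run and score the experiment?

Answer 3. She should splice each RNA for two hours with each bait and with tag-only extract. She should then immunoprecipitate without UV, with 1% Empigen in the binding step and every wash. A suitable base is 20 mM HEPES-KOH pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% sodium deoxycholate.

The detergent could cost her some true complexes, so if yield matters she should split each reaction between Empigen and mild buffer. Each whole pulldown is scanned beside 12% of its own input, and recovery is (pulldown − tag-only background) ÷ input signal × 0.12. Raw bands can mislead because stalling mutations can also reduce first-step splicing.

She should score stable deposition when the full-exon RNA is recovered in Empigen and the short version stays at background.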